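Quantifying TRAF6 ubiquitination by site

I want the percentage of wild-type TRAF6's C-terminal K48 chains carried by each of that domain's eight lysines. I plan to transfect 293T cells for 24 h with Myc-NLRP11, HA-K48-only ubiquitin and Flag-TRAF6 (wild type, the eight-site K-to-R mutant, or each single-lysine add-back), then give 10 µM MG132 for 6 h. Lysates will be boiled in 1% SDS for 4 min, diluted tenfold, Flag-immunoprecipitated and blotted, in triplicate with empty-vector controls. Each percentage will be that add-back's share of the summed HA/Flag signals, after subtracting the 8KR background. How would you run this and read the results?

Your calculation requires each lysine to carry as much ubiquitin alone as it does beside the other seven, or at least for all eight to change by the same factor. That is doubtful, because ligases often use whichever lysine is within reach once their preferred one is gone. As an illustration, two sites carrying 90% and 10% in wild type could each support nearly full modification alone, and you would report 50% each. Six hours of MG132 gives slow sites more time to catch up, and seven substitutions may also alter folding or NLRP11 binding. These effects can be as large as the differences you want, and neither subtracting 8KR nor normalizing to 100% removes them.

HA intensity also measures ubiquitin mass, so one long chain can outweigh several short ones. Endogenous ubiquitin lets the K48-only construct join mixed chains too. Boiling in SDS removes associated proteins but fixes neither problem.

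The add-backs will therefore tell you which lysines can accept ubiquitin when offered alone, and I would not report them as wild-type percentages. I would run them alongside single K-to-R mutants in otherwise wild-type TRAF6, with and without NLRP11, and check NLRP11 binding by native co-immunoprecipitation. Before normalizing, compare the summed background-subtracted add-backs with wild type minus 8KR. An excess suggests compensation, while a shortfall suggests cooperation or a damaged domain. A site that works alone and lowers the signal when removed is a good candidate for a major acceptor.

For actual site shares, use targeted diglycine-remnant mass spectrometry on wild-type TRAF6 with isotope-labelled peptide standards. Digestion loses the connection between site and linkage, so enrich for K48-modified TRAF6 first and treat the K48-specific percentages as approximate even then.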